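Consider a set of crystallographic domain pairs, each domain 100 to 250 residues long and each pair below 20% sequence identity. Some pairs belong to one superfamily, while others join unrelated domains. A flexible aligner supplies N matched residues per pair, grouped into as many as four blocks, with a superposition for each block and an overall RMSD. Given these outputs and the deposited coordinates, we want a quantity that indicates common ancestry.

Homologs tend to inherit both fragment shapes and their arrangement, whereas unrelated domains often share fragment shapes alone. Fitting blocks independently removes the error due to arrangement, so even a few bends greatly lower decoy RMSD and weaken separation. Restoring that evidence requires all blocks to share one transformation.

Therefore, retain the matches, discard the block superpositions, and center each domain's original matched Cα coordinates to give aᵢ and bᵢ. Minimize √(Σ‖aᵢ − Rbᵢ‖²/N) over one proper rotation R, including every match. Judge this RMSD alongside N, remembering that large genuine hinge motions also raise it.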